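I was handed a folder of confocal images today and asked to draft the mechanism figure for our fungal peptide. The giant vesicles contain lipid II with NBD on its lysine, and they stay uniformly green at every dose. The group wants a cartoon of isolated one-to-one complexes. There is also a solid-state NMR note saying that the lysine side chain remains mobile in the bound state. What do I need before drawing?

These images arise from a modified lipid, so uniform green could mean either that our peptide never clusters lipid II or that the dye prevents it. The mobile side chain doesn't reassure me, because the stem's backbone could still be held. Precedent is thin, so I'll test this directly. I'll repeat the imaging with 0.4 mol% probe labelled at the tail's far end, alongside untreated vesicles. I'll also look for assemblies by atomic force microscopy, with and without 1 mol% native lipid II. The cartoon must wait for both answers.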